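Around the molt, a crab's hormone-storing organs turn almost transparent and tear easily. Dissection can then leave behind the small regions richest in one hormone, so that the organ seems to have released nearly all of it.

In brain imaging, frames spoiled by movement are deleted. Average motion in the remainder can look harmless, while estimated connections between regions still depend on how many frames each person lost. The mechanisms differ, but both results depend on what went missing.

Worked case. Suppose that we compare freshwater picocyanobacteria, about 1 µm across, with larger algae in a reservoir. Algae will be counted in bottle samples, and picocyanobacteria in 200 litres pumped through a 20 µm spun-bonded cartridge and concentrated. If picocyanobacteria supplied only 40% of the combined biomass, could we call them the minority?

Only one group undergoes a removal step, and any loss there shrinks its apparent share. The cartridge's catch, like the torn tissue and deleted frames, never enters the result. Losing about 40% of the cells would turn a true slight majority into this minority.

The conclusion must wait. With marine Synechococcus, 20 µm cartridges, even pleated, can return only 55–65%, probably through capture among fibres, while 35 µm pleated polypropylene performs like a 5 µm track-etched membrane. For freshwater cells this is a suspicion. Start at 35 µm, count cells entering and leaving the complete rig, and adopt a cartridge only if its recovery approaches the membrane's at full volume.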